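# Locating cell division in 3D invading strands

In MDA-MB-231 breast cancer strands invading collagen, DNA synthesis concentrates among followers, but leaders divide most often. Cells drift tipward during G2, which puts divisions ahead of synthesis, so EdU alone points to the wrong end. The rear excess of S phase reflects a larger share of cycling cells there, for unknown reasons.

Mouse mammary tumor organoids and 4T1 and NIH3T3 spheroids also show rear S enrichment and a tipward rise in G2/S. The organoids and 4T1 show no leader excess of mitoses, however. In organoids, a roughly twofold follower excess in EdU accompanies evenly spread mitoses. Drift may explain these profiles, but so could tip conditions that alter phase durations. Scratch-wounded MDA-MB-231 and 4T1 monolayers show no clear mismatch, so EdU remains reasonable there. The effect isn't established in other matrices, endothelial sprouts or tumors in vivo.

Locate divisions with phospho-histone H3 (M phase). After 2–3 days of invasion in 4.5 mg/mL collagen I, pulse with 10 µM EdU (S phase) for 2 hours at 37 °C. Fix immediately in 3.7% formaldehyde, permeabilize with 1% Triton X-100, detect EdU and then stain with antibodies. Score up to eight cells from the tip, pooling ranks 5–8.

Other questions have workable approaches:

- **If raw profiles look flat,** calculate G2/S and M/Ki-67 by rank, since noncycling leaders can mask a shift. Ki-67 marks cycling cells. Count cells with cytoplasmic cyclin B1 but no phospho-histone H3 as G2.
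- **If you need G2 age,** use EdU pulses of 15, 30, 60 and 120 minutes. EdU-positive G2 cells are younger and may include late S cells. Expect older ones further forward. In MDA-MB-231, even the younger group is front-enriched with the longest pulse.
- **If you need to show drift,** image every 20 minutes for up to 20 hours, because ratios cannot prove movement. Align about a hundred tracks backward from division and average signed velocity relative to the tip. In MDA-MB-231, expect roughly 0.05 µm/min tipward during the last four hours, within much larger random motion.
- **If you use a two-color reporter such as FUCCI,** count divisions directly. Pooling S with G2 may hide opposing gradients.

Results differ between labs, so check your own strands. Score EdU and phospho-histone H3 by rank in independent preparations, with enough cells to catch rare mitoses. If M/S rises tipward, use phospho-histone H3, and track cells before claiming drift. If the profiles match, EdU is a reasonable proxy. If you can't check, report EdU only as DNA synthesis.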